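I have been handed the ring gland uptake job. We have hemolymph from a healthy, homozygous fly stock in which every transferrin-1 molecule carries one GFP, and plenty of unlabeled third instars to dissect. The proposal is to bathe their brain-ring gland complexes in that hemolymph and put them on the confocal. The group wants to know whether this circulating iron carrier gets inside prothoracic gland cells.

I should image the glands as proposed and score internal GFP. The check behind that decision is label per iron atom, which is tags per carrier divided by iron atoms per carrier. Fly transferrin with one GFP gives about 1:1, and its uptake can be seen with the tag attached.

I would hesitate if the donors made ferritin-GFP. A few tags on a cage holding thousands of iron atoms give roughly 1:1,000, and surface GFP might also hinder receptor binding. A gland could then look blank despite using ferritin iron, so I would test for rescue of iron-starved glands with normal trafficking, excluding transferrin and free iron. My carrier gives me no reason for that detour.

I will incubate, wash thoroughly, and take optical sections at fixed settings. Glands in untagged hemolymph will set the background, and a membrane marker will separate internal puncta from protein stuck outside. I will report the result as protein entry, which is what the group asked about. Brightness would not tell me how much iron became usable.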